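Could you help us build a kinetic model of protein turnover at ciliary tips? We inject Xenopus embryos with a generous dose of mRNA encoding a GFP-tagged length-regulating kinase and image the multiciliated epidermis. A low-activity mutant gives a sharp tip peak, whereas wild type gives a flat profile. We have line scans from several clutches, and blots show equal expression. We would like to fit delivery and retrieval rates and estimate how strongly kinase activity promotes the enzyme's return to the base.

Ordinarily one would fit both sets of profiles and assign the difference in rates to kinase activity. But any retention caused by GFP would then appear in your model as slow retrieval. Many GFPs self-associate weakly. If the active kinase limits its own delivery, only the mutant may become concentrated enough to stick. Your blots average over whole embryos, and every clutch received the same tag, so neither excludes this.

I would proceed as follows, giving priority to the new constructs.

1. Find out whether your GFP is monomeric. Reclone both kinases with an unrelated monomer such as mCherry, retaining the vector, untranslated regions, linker and fusion position.

2. Adjust the mRNA doses until all four proteins are similarly abundant. Confirm that the mCherry wild type still regulates cilium length.

3. Plot intensity from base to tip. Using regional means, calculate R = (tip − background)/(shaft − background). An R close to one indicates no enrichment. Ask whether the mutant exceeds wild type with each tag, relative to variation among embryos and clutches.

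4. Add an intraflagellar transport marker in a second color. Its distribution will show whether the machinery itself piles up, and kymographs will show whether the kinase travels with it.

5. If the tags disagree, use monomerized GFP, a small epitope or an antibody against the untagged mutant, preferably near native expression. Red fusions can also mislocalize.

6. Fit only features that survive the change of tag. A persistent peak warrants examining delivery, retention and retrieval. A peak confined to the original fusion should be reported as a likely artifact, with no rate derived from it.

The evidence for this problem is limited and mostly qualitative, and GFP oligomerization is not a proven cause. Still, your estimate would rest almost entirely on that peak, and two new constructs will test whether you can rely on it.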